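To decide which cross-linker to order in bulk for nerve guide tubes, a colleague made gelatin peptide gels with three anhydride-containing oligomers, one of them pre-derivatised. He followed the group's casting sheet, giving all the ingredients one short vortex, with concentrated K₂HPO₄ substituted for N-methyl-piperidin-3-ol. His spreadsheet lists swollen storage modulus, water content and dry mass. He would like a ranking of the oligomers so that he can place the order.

Review: Vortexing everything together is standard with the organic base, but with phosphate it yields patchy gels of reduced modulus. The concentrated salt throws down a white precipitate where it meets the peptide, and the network begins forming before this has dispersed. His ranking could therefore reflect how well each tube happened to mix. The order should wait until he has remade the gels as follows.

1. Prepare 33.3% (w/v) peptide, 1.74 M K₂HPO₄ and a 7% solution of each oligomer in DMF. Do not use K₃PO₄, which weakens gels even when premixed.
2. Pipette 50 µL of phosphate into 450 µL of peptide, giving 174 mM phosphate and 30% peptide. Let the precipitate appear. The whole dose is needed to keep the amines unprotonated.
3. Mix thoroughly for a minimum of 30 s, and go no further until the tube is completely clear. This is the correction on which the ranking depends. Moving phosphate to the end is no substitute, because dissolution would then have to compete with cross-linking.
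4. Add 500 µL of oligomer, which halves both premix concentrations, and start timing.
5. Vortex for 5 s and transfer straight to the mould.
6. Establish the cure time for each oligomer with a trial disc or a rheometer time sweep, expecting gelation to be around three times slower than with the old base.
7. Wash the gels and measure swollen storage modulus, water content and salt-corrected dry mass alongside organic-base controls.

Those controls matter because support for this procedure is narrow, and the warning about adding phosphate last is reasoned from the mechanism. The two bases should give broadly similar gels, although the pre-derivatised oligomer may give a lower dry mass despite correct mixing. Before rejecting any candidate as weak, he should confirm that its premix was clear.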